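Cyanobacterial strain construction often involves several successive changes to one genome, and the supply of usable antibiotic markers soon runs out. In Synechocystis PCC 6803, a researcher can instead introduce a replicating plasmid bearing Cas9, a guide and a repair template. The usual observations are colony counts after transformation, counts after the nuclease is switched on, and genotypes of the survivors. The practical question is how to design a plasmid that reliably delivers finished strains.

Cas9 expression must satisfy two requirements. It must be low enough before induction for transformants to live, and high enough afterwards to edit about twenty chromosomes per cell. Simply minimizing expression meets the first requirement at the expense of the second, which is the usual failing of PconII designs. Nor does low output guarantee tight control, as the weak but leaky riboswitch C illustrates.

The remedy is a strong promoter coupled to a tight switch. Assemble Ptrc, its 5′ UTR, the constant region, riboswitch B and untagged Cas9, in that order. Select transformants without inducer, then plate them on 0.25 mM theophylline and genotype green survivors after 10–14 days.

Because experience covers few loci, verify each construct against a control lacking Cas9 expression. A good one gives abundant transformants, heavy killing on induction and survivors lacking the wild-type allele.

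The vector will not reliably disappear when selection stops. It should therefore carry LVA-tagged MazF under PnrsB, so that nickel selects for cells that have lost it.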